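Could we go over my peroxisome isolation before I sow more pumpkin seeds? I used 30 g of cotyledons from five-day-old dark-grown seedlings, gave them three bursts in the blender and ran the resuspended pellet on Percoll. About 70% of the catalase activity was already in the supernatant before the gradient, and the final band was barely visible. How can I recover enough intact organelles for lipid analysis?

The blender is probably breaking them. Some catalase always leaks, but 70% in the supernatant puts your main loss before the gradient.

Chop the cotyledons with razor blades on ice in two to three volumes of 150 mM Tricine pH 7.5, 0.5 M sucrose and 1 mM EDTA. Filter through Miracloth without squeezing, then chop the residue again. Spin at 1,500 g for 10 minutes, remove the fat, and spin the supernatant at 10,000 g for 20 minutes. Resuspend with a soft paintbrush and keep sucrose in the Percoll and washes, since rough resuspension and osmotic shock are the next likeliest causes.

Before sowing a big batch, compare chopping and blending on 5 g each, aiming for at least half the catalase in the pellet. If both are poor, spin the supernatant harder to distinguish incomplete pelleting from leakage. If losses come at resuspension, collect onto a dense sucrose cushion, or load the cleared extract directly onto a 30 to 60% sucrose gradient.

Five-day dark-grown seedlings are fine, so scale up to 60 to 100 g, chopped in small batches. Wash the band to remove Percoll and oil bodies, and save some for mitochondrial, plastid and ER markers. Quench the rest promptly in isopropanol with 0.01% BHT at 75 °C, because phospholipase D will otherwise distort your lipid profile.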